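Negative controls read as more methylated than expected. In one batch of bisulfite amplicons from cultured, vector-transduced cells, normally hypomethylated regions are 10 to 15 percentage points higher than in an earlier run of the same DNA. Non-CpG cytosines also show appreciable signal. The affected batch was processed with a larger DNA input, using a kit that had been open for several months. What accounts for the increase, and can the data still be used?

Incomplete bisulfite conversion is the likeliest cause, given the non-CpG signal. Excess DNA denatures poorly, and opened bisulfite reagent oxidises, so both changes could contribute.

- Calculate conversion from non-CpG cytosines in both runs. It should be at least 99%.
- Reconvert 200 to 500 ng with a fresh kit, spiking in about 0.5% unmethylated lambda and including an amplicon for it.
- If conversion remains poor, treat with proteinase K, repurify and check that your primers span several non-CpG cytosines.

I wouldn't use this batch quantitatively or subtract a flat background, because failure varies between molecules and regions. If the DNA is irreplaceable and you have individual reads, discard those with more than one or two unconverted non-CpG cytosines. Provided the controls then match the earlier run, the filtered data can support large differences.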